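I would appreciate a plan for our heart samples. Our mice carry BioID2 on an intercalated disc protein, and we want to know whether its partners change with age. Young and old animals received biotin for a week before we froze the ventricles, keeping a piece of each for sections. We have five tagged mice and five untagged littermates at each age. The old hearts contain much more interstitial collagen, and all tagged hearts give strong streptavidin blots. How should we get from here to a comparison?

Your frozen ventricles can go straight into the usual quantitative workflow.

The extra collagen would worry me in a peroxidase experiment. Radicals from HRP, and presumably APEX2, can mark matrix far from the bait under standard conditions, and omitting enzyme or substrate does not expose the error. Each preparation then needs its substrate dose or reaction time reduced until staining follows the bait. BioID2, however, is a biotin ligase. Its chemistry involves no radicals, so you have no reason to label new animals at lower doses on that account.

1. Section the reserved pieces and check that the fusion sits at intercalated discs at both ages. Junctional proteins can redistribute in older hearts, which would affect your interpretation.
2. Take the same ventricular region from every mouse. Pulverise it frozen and extract under denaturing conditions, taking care that the tougher old tissue is fully disrupted.
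3. Save some of each lysate to measure total protein abundances and bait expression.
4. Capture biotinylated proteins from equal inputs, using enough streptavidin to accommodate the heart's abundant naturally biotinylated carboxylases. Wash thoroughly and digest.
5. Spread ages and genotypes evenly across preparation batches, and randomise the injection order.
6. Define candidate neighbours at each age by enrichment over untagged littermates, treating each mouse as one replicate.
7. Using mean log2 intensities, estimate the age effect as (old tagged − old untagged) − (young tagged − young untagged). Control the false discovery rate, and handle proteins undetected in controls by comparing the tagged groups directly.
8. Compare each change with bait recovery and with that protein's abundance in the saved lysate.

The last step matters most for your question. Fibrotic tissue may contain less muscle per milligram, so a general fall in recovered partners could simply reflect less bait. Follow up the changes that remain with staining or co-immunoprecipitation, since proximity alone does not establish binding.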